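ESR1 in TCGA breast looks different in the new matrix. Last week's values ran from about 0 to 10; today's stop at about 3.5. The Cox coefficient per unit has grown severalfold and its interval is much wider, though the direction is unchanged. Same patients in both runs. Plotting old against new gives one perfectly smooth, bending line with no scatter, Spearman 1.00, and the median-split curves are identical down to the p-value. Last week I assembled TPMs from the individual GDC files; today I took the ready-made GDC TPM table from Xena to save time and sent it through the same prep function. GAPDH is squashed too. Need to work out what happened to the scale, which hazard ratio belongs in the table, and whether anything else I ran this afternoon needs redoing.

You've almost certainly logged the data twice. Xena's GDC TPM table is already log2(TPM + 1), and logging again turns 10 into 3.46. That preserves ranks, hence the identical median split, but compresses the scale and inflates the per-unit coefficient.

To confirm, check that today's values equal log2(old + 1). Then skip the log step for Xena input, and you should recover last week's hazard ratio. That one belongs in the table, labeled per unit of log2(TPM + 1).

Redo anything from this afternoon that used the values themselves, including continuous Cox models, fold changes, t-tests, Pearson correlations, PCA, heatmaps and fixed expression filters. Quantile splits, Spearman correlations and rank-sum tests on individual genes stand, provided filtering didn't change. Giving the prep function a required input-scale argument will prevent a repeat.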